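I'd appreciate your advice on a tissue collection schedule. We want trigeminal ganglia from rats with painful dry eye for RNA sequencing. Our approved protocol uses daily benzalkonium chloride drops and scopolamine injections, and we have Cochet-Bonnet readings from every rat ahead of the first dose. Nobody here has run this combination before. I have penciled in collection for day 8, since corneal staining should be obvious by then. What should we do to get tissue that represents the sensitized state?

Run a pilot lasting at least three weeks before fixing the collection date. Staining shows surface damage, and a damaged cornea can be either numb or hypersensitive.

In guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine, the eye is swollen, sometimes ulcerated and almost unresponsive near day 10. It becomes hypersensitive by day 21 with no change in dosing. If rats behave similarly, day 8 ganglia would give you an acute injury profile that you would label as pain. The guinea pig evidence is slim and the turning point is unknown, so you need your own time course.

1. Set up induced and saline pilot groups, each with pre-dose readings. Use your approved rat doses, and settle veterinary checks and humane endpoints for ulcers beforehand.
2. Maintain both agents throughout, because stopping introduces recovery as another variable.
3. Examine both groups about twice weekly, including days 10 and 21. Begin with spontaneous blinks and eyelid opening, which contact would alter.
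4. Next, extend the filament to 60 mm and reduce it in 5 mm increments until the rat blinks on two of three touches. A longer length indicates greater sensitivity. Check that normal rats leave room below the 60 mm limit; if they do not, you will need another sensory test.
5. Finish each visit with tear measurement, slit-lamp examination and staining.
6. If responses fade early, carry on where welfare permits. Do not conclude that the nerves are permanently lost.
7. Choose a date when sensitivity exceeds that of concurrent controls, dry eye persists, and any edema or ulcers have largely healed. If day 21 does not qualify, reassess welfare and test later.
8. Induce the main cohort right up to that date, and confirm the same criteria before collecting tissue.

If you later add an analgesic arm, start it at that point with induction continuing and a concurrent vehicle group. Reduced sensitivity indicates relief only when the cornea has not worsened.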